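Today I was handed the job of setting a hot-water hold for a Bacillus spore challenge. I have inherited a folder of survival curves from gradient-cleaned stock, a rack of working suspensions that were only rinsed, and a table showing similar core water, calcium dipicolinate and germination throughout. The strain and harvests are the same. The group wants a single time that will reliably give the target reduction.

My first instinct was to take the time from the folder, but I was wrong to regard these stocks as interchangeable. Spores that have only been rinsed survive wet heat better than thoroughly cleaned ones. The table cannot reassure me, because all three properties can hold steady while cleaning reduces resistance. I should look up how the spores were grown, since I expect a wider gap from plates than from broth.

What I really need is a curve for the working material. I will split two independent harvests into rinsed and gradient-cleaned halves, with equal counts, storage and preheating so that those cannot explain any difference. Then I will follow survival in our liquid at our temperature and read the target time directly from each log plot.

The slowest relevant preparation will set the hold, with heating lag and a batch margin added, and I will verify it at the coldest position. Debris might be protective, but that is unproven, so I cannot calculate an adjustment from protein readings. I will write the rinse procedure beside the final time and remeasure whenever it changes.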